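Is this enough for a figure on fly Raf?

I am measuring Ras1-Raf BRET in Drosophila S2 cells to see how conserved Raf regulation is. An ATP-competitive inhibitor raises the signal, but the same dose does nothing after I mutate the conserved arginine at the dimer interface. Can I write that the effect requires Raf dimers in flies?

Most people would blot for equal expression, but that cannot show equal drug occupancy. Interface mutations can weaken inhibitor binding severalfold in human BRAF, so check your fly protein.

Measure tracer displacement on both purified kinase domains, keeping protein well below the IC50. Calculate Ki = IC50 / (1 + [tracer]/tracer Kd), using each protein's own tracer Kd. If the mutant binds more weakly, your result is confounded, so extend the doses and check cellular occupancy. Claim dependence only if binding is preserved and a cellular assay shows that dimers are gone.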